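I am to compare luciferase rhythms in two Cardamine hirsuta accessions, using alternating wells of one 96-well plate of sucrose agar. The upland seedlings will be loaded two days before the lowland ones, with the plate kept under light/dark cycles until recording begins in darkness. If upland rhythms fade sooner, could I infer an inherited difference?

Position effects come to mind first, but alternating wells covers those. What remains is unequal time in the test container, and organisms can stay marked by their recent accommodation. Stem cells maintained in different media can convert to vessel progenitors with different success under one protocol, though nobody knows why.

My equivalent of that earlier medium is the upland plants' two-day head start. I could end up calling a handling effect heredity.

In Arabidopsis, extra cycles in wells increase damping and failed fits, and delay phase about an hour each. For Cardamine I can only suspect this, so I will give one accession zero to three cycles, matched for age at recording. For the real comparison, I will load both accessions late on the same day, record from dusk, and score every unfitted seedling as a relative amplitude error of 1.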